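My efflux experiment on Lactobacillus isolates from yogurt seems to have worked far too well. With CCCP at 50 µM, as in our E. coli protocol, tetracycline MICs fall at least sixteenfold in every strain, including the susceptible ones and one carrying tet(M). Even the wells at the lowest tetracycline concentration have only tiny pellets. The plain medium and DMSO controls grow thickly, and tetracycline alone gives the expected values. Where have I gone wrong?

Almost certainly, 50 µM CCCP is inhibiting the lactobacilli by itself. E. coli is protected by its outer membrane and pumps, and Gram-positives often tolerate much less. Tiny pellets throughout and shifts in susceptible strains both fit toxicity. So does the tet(M) result, since that gene protects the ribosome and does not export drug. Your DMSO control clears only the solvent, so the missing control is CCCP without tetracycline.

For the next attempt:

- Titrate CCCP alone against each strain, in twofold steps from 100 to about 0.2 µM. Poor growth at 50 µM confirms the diagnosis.
- Use a quarter of its MIC or less, provided growth stays at roughly 80 to 90% of the DMSO control or better.
- Keep medium and starting pH constant, because CCCP becomes more potent as the cultures acidify. If you use MRS, consider LSM, the standard susceptibility medium.
- Repeat the paired MICs with CCCP-only wells on every plate. Look for a reproducible drop of at least fourfold that the susceptible strains do not share.

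If the shifts disappear at a tolerated dose, you have no evidence of efflux from this assay. If no dose is workable, try reserpine with the same toxicity check. Either way, PCR for tet(K) and tet(L) is worthwhile, because tetracycline uptake also depends on the proton gradient, which makes CCCP results hard to interpret alone.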